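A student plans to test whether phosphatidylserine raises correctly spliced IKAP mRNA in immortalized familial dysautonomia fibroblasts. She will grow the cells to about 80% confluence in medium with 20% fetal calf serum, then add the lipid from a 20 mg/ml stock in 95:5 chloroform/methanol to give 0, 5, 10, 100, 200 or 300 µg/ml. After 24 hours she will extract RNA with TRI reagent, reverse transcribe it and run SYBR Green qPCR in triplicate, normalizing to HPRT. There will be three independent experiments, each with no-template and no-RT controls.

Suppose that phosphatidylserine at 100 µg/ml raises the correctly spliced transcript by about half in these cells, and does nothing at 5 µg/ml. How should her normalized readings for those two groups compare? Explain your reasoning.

If this experiment misled her despite clean controls, the step I would trace it to is adding the lipid. No-template and no-RT controls reveal contamination and genomic DNA, but say nothing about what the solvent does to cells. The 100 µg/ml group receives 0.5% solvent and the 5 µg/ml group only 0.025%, so unless she equalizes the volumes, solvent and lipid rise together.

At 100 µg/ml, the nominal chloroform concentration is roughly 60 mM, enough to injure cells if it persisted. However, chloroform escapes readily from shallow medium in a vented vessel at 37°C, and most should be gone within the first few hours. The 20% serum should also cushion the initial exposure, and the methanol, at 0.025%, is negligible. Local damage where the stock lands is plausible, especially at the two highest doses.

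To change this comparison, the solvent would have to shift IKAP relative to HPRT at 24 hours. Losing some cells or recovering less RNA would largely normalize out. Erasing a 1.5-fold rise would take a selective fall of a third in IKAP, or a rise of half in HPRT. That is possible, but a brief exposure gives no particular reason to expect such a large, lasting, selective change if the monolayer stays healthy. A 0.5% solvent-only group would check this, and she needs it to attribute an observed rise to the lipid.

Given the effects you describe, her normalized reading at 100 µg/ml should be about 1.5 times that at 5 µg/ml, which should sit near the zero-dose value. With efficient amplification and primers specific for the exon 20-containing transcript, the IKAP-minus-HPRT Ct difference should be about 0.6 cycles lower in the 100 µg/ml group.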